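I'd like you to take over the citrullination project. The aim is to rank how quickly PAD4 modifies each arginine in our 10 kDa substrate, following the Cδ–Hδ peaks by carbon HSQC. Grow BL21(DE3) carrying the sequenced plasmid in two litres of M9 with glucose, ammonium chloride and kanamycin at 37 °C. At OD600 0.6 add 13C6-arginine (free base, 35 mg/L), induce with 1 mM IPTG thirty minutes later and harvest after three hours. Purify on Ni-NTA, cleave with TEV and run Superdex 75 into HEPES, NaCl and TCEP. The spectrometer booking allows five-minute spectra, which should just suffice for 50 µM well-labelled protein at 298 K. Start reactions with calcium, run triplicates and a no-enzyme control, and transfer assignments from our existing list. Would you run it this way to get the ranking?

Picture the cells when the labelled arginine arrives. We give them 35 mg/L, about 0.2 mM, and they immediately start spending it on all their proteins and on polyamines. Thirty minutes pass before they make any of our substrate, and then the supply must last three more hours.

As a rough budget, growth from OD600 0.6 to around 2 adds half a gram of dry cells per litre, containing about 25 mg of arginine. Polyamine synthesis, breakdown, further growth and an arginine-rich product could easily consume the rest. BL21(DE3) can also make its own arginine from our unlabelled glucose. External arginine restrains that pathway through feedback, but B strains repress it poorly, and the restraint lifts as the supply falls. The cells would therefore keep producing good-looking protein with progressively less label, though results differ between labs on whether a dose like ours labels poorly.

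Neither nickel purification nor gel filtration would reveal this. Dilution should affect every arginine equally, so it would not directly reorder them. The trouble is that five-minute spectra only just suffice with well-labelled protein. At half enrichment, we would need four times as long to recover the same signal-to-noise ratio, and we are following peaks that shrink. Raising the protein concentration might compensate, but it would also alter the kinetics.

The other concerns look smaller. Label scrambling should be limited with glucose and ammonium available. Arginine Cδ–Hδ peaks are often crowded, but the existing assignments tell us which sites are resolved. HEPES avoids precipitating calcium, TCEP keeps the catalytic cysteine of PAD4 reduced, and the no-enzyme control reveals signal loss from substrate aggregation.

I would run it with two changes. We should raise the labelled arginine to roughly 200 mg/L, and confirm high incorporation, ideally above 90%, by mass spectrometry on a small expression before committing the two litres. I am fairly confident that the original dose risks spectra too weak to rank similar sites, although I cannot predict the exact enrichment.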